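When is a missing gene not really missing? In flies, a classic deletion in the receptor gene draper lowers transcription but leaves some protein. Developing neurons are still mostly pruned, suggesting a backup receptor, yet a true coding null disrupts pruning consistently. In general, calling something inactive doesn't establish that its activity is zero.

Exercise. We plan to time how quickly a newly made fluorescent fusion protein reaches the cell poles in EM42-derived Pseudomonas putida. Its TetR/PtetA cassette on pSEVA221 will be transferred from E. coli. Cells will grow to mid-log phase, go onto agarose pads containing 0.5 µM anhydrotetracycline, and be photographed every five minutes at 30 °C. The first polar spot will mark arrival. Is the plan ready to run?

Solution. The design assumes that nothing is made until a signal is given. Where shutdown is incomplete, product is already present, and the starting point reads high. The uninduced cells correspond to the fly deletion, since both are taken to lack a protein whose coding sequence they still carry. Old protein at the poles would be scored as newly arrived, making delivery seem almost instant.

The plan therefore needs a preliminary test. Unlike the fly allele, this cassette may hardly reduce expression at all. Though regulated in E. coli, it can be virtually constitutive in this strain, and the cause is unknown. Other laboratories obtain varying degrees of induction from Tet cassettes, including some with the same name, so only your exact construct can settle the matter.

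Put GFP in that cassette and backbone. Run cytometry in both hosts at zero, one and two hours, with zero and full inducer, including empty-vector cells. Calculate (induced − empty)/(uninduced − empty) from the medians. If bright peaks overlap and the ratio is near one, change or retune the regulator before filming.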